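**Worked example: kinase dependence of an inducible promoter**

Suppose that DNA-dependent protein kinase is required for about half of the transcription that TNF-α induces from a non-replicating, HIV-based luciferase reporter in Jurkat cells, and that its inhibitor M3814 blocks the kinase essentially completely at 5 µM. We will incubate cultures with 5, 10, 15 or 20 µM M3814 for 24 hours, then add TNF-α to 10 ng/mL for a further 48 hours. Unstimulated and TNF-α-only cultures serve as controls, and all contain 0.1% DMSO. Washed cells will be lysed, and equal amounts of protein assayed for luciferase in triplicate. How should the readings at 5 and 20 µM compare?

Let's start with the target. If 5 µM already blocks the kinase completely, 20 µM has nothing further to block, and the kinase-independent half of the induction remains at both doses.

Now suppose we reached a wrong answer with perfect controls. Neither control contains M3814, so neither can reveal harm from 72 hours of exposure. Could we be measuring toxicity? Some slowing of growth is plausible at the top dose, but we wash the cells and assay equal protein, which largely removes differences in cell number. To halve the signal again, the drug would have to halve luciferase per unit protein, through substantial death or impaired expression in the recovered cells. That is possible, but it takes much more than slower growth, and nothing given points to it. Washing also makes direct inhibition of luciferase by leftover drug unlikely.

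So we expect about the same reading at 5 and 20 µM, each roughly halfway between the unstimulated and TNF-α-only values, with 10 and 15 µM on the same plateau. If 20 µM did read clearly lower, we would check viability and suspect an off-target effect, since greater inhibition of this kinase could not explain it.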